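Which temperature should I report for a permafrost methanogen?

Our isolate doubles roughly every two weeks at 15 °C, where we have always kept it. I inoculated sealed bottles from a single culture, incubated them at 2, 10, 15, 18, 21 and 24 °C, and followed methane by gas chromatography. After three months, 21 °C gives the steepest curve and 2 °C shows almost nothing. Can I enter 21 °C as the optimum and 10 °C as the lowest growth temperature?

Neither number is ready yet. Your bottles cover only a few generations, and a cold-adapted organism may briefly run fastest at a temperature where it cannot persist. The evidence is thin and comes from an ammonia oxidizer, so treat this as something to check in your methanogen.

Propagate triplicates at 18, 21 and 24 °C beside a 15 °C reference for a minimum of three passages. Keep liquid and headspace volumes, dilution and methane level at transfer constant. A fivefold dilution allows only about 2.3 doublings, so a good second passage proves little.

For every passage, fit ln(methane) against time in the exponential phase, first adding the methane that the transferred portion had already produced, since that gas stays behind. Note the final yield too. Rule out temperatures where either measure keeps sliding against the reference, and continue transferring if you cannot tell. The quickest stable temperature is your optimum, which may still be 21 °C.

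Give the 2 °C bottles about a year, with sterile blanks, and confirm any growth by counting cells.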